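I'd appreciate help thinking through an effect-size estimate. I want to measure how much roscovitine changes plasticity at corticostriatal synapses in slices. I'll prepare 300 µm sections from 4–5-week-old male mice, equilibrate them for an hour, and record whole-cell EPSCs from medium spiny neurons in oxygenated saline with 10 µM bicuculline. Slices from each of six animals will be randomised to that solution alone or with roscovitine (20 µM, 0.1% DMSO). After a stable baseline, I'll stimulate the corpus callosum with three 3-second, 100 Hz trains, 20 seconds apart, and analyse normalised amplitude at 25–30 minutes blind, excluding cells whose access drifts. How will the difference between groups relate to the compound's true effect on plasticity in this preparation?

The comparison measures roscovitine plus its solvent against saline, so the first question is how much the solvent could contribute. DMSO at 0.1% is about 14 mM, adding roughly 5% to a bath of about 300 mOsm. It crosses membranes readily, so the osmotic disturbance should fade well before a stable baseline is established. Any steady effect on EPSC amplitude is also largely removed by normalisation. To distort the estimate materially, DMSO would have to change the plasticity itself by perhaps ten percentage points, against tetanus-induced changes of roughly 30–50%. This concentration is generally well tolerated in slices, and an effect that large is unlikely.

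The second question is whether the drug is present in time. Free diffusion of a small molecule through 50–100 µm of tissue to a recorded cell takes seconds to a minute or so, although binding and bath exchange can stretch equilibration to roughly 10–20 minutes. Slices kept in drug through patching and a stable baseline should therefore be adequately exposed by the tetanus, and the bath holds far more compound than the slice can deplete. Roscovitine can alter basal release, including through presynaptic calcium channels, but a settled baseline in drug keeps that shift from being counted as plasticity. Any resulting change in induction is part of the compound's real effect.

The difference between groups should therefore be a reasonable, approximately unbiased estimate of the effect of 20 µM roscovitine on plasticity at 25–30 minutes under this protocol, with sampling variation likely to exceed any solvent contribution. For example, EPSCs at 60% of baseline in controls and 90% in drug would indicate about 30 percentage points less depression. Adding 0.1% DMSO to the controls is an easy refinement, but is unlikely to change the result. The estimate describes the compound's overall action, without establishing that Cdk5 mediates it.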